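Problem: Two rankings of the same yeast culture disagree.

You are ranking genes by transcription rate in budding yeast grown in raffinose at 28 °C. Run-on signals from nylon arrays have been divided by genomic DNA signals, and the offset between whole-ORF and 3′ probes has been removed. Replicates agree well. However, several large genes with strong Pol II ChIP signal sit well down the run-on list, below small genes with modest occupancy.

Cause: Removing the offset leaves a smooth artifact within each probe class, because run-on signal falls with length faster than ChIP signal does.

Remedy: Convert both log2 datasets to z-scores over shared genes. Within each probe class, fit each assay against ORF length by lowess. Calculate bias = run-on curve − ChIP curve, then rank by (run-on z − bias) × SD + mean, using the run-on log2 standard deviation and mean. Support comes from one platform, so inspect your own curves and skip this if they agree.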